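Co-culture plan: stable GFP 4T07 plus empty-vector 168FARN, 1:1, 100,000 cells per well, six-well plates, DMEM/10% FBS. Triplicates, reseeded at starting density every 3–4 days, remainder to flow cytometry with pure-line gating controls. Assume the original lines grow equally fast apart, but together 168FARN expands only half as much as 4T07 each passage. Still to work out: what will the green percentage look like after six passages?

Let's start with what the cytometer counts, which is the fraction of events bright enough to cross our GFP gate. Reseeding changes the total cell number but preserves the proportions, so the green-to-dark ratio should double at each passage.

Could a 168FARN cell look green? It might take up fluorescent debris or stick to a 4T07 cell. Borrowed fluorescence is usually far dimmer than stable expression, though, and ordinary singlet gating removes most pairs. To mimic a takeover, nearly all the dark cells would have to be misclassified, which is implausible.

Could 4T07 cells go dark, or be slowed by GFP? A few percent losing expression would lower our endpoint by a few points, and the pure green control would show it. A labelling cost would have to approach a halving of expansion per passage to cancel the advantage, far more than we expect from GFP in a stable line. If there were no competitive advantage at all, we would stay near 50%, and none of these effects would plausibly produce a steady climb towards 100%.

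So we go from 1:1 to 2:1, 4:1 and onwards, giving about 67%, 80%, 89%, 94%, 97% and finally 98.5% green. After six passages, or roughly three weeks, we expect 64 green cells for every dark one, with 168FARN making up about 1.5%. The flattening near the top simply reflects the percentage approaching its ceiling while the ratio keeps doubling.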